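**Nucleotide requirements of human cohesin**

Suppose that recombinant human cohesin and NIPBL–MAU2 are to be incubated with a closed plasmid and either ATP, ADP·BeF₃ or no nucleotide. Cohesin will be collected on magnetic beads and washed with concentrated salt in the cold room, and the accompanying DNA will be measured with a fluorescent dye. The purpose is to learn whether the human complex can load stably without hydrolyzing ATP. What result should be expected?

The ADP·BeF₃ reaction may retain plenty of DNA even if stable loading requires hydrolysis. With fission yeast cohesin and loader, this analog produces a gripping intermediate that encircles DNA outside the main SMC ring and stays on closed DNA through cold high-salt washes. That intermediate is lost after 60 minutes at 32°C in high salt, whereas ATP-loaded cohesin remains. Linearizing the plasmid is unlikely to distinguish them, as salt removes both from linear DNA.

For human cohesin, the same confusion is a risk, and the separation must be checked with the human proteins before it is relied upon.

1. Assemble all three reactions together and wash them in cold high salt.
2. Split each into three equal portions, and measure the first immediately.
3. Incubate the second in high-salt buffer at 32°C for 60 minutes. Wash buffer containing 500 mM NaCl is a reasonable starting point. Use this temperature and duration before adjusting either.
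4. Leave the third in the same buffer on ice for 60 minutes.
5. Collect the beads, measure the DNA still bound, and compare each portion with its no-nucleotide counterpart and its starting value.

If the human proteins behave like those of fission yeast, warming will deplete the blocked signal while the ATP signal persists. The cold washes will then have counted a less stable state. A blocked signal that also declines on ice shows that time in salt is enough. If both signals withstand warming, either the blocked product is stable or the challenge is too mild, and a stronger challenge is worth trying. If both decline, look for overly harsh conditions, protein leaving the beads or incomplete loading with ATP.

The comparison reports stability without directly locating the DNA. Withhold the description "stably loaded" from any blocked product that fails a warm hour which its ATP control survives.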